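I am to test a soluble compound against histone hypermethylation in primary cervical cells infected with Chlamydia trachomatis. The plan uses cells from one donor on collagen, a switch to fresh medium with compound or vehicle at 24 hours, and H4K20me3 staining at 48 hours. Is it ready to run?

Donor variation cannot separate the groups, since they share a donor. What bothers me is that no group is left alone. If handling nudges controls the way the treatment should, it uses up my room to see a difference. In optogenetics, light during a maze test can erase even control mice's preference for novelty, possibly by distracting them.

My equivalent of the light is the feed, which could make a useful compound look feeble. In infected HeLa cells, changing medium at 24 hours partly suppresses hypermethylation at 48. I can only suspect that primary cells respond alike.

I will therefore revise the plan. Compound and solvent will go into about 100 µL of each well's own medium, which I will return. I will add untouched and fresh-medium-only wells, with mock-infected counterparts throughout. Comparing those two should reveal any feeding loss, and vehicle against untouched should show whether dosing preserves the phenotype.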